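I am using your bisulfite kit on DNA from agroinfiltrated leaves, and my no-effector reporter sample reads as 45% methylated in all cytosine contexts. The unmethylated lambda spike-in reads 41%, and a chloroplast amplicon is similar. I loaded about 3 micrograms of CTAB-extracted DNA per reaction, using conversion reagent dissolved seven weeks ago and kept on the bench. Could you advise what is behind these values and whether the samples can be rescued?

These values indicate incomplete conversion, as lambda and chloroplast DNA should read below about 1%. The likeliest cause is the reagent, which oxidises once dissolved. Loading 3 µg probably contributed by hindering denaturation, as can CTAB carryover.

The existing data cannot be corrected, but your remaining unconverted DNA should be fine. Treat it with RNase, column purify it, and convert 200 to 500 ng, measured fluorometrically, using freshly dissolved reagent. Try one sample first, looking for at least 99% lambda conversion, and re-extract if it falls short. Freeze spare reagent in dark, single-use aliquots for up to a month.

If only converted DNA remains, a second conversion may rescue it, but expect losses and keep amplicons near 200 bp.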